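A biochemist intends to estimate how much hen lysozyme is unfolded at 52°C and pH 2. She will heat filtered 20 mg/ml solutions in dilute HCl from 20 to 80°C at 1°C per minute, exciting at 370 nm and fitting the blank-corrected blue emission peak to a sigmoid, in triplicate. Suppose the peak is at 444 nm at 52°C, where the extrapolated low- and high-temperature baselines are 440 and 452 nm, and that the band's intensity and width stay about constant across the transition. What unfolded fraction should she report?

She should report an unfolded fraction of about 0.33, or roughly one third, assuming a two-state transition. The peak has moved 4 nm out of the 12 nm separating the extrapolated baselines, so the fraction is (444 − 440)/(452 − 440).

Peak position is not always proportional to population. If one state were much brighter or had a much narrower band, it would pull the combined maximum towards its own wavelength and bias the estimate. Here, intensity and width stay about constant, so the two states contribute about equally per molecule. Their 12 nm separation is also small compared with the width of a typical blue emission band, which spans many tens of nanometres. The combined peak should therefore lie close to the population-weighted average, and linear interpolation is appropriate.

Using baselines extrapolated to 52°C already allows for the temperature drift of each state's emission. She should give the uncertainty from her triplicates, bearing in mind that a 0.5 nm error in the peak corresponds to about four percentage points.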